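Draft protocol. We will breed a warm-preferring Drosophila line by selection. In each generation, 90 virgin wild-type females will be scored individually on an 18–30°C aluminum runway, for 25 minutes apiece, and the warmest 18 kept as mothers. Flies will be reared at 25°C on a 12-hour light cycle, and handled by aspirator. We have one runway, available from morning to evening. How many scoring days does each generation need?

Comments. The draft ranks individuals that are measured one after another over many hours. If scores drift during that time, picking the top of the ranking partly means picking a time slot.

Flies prefer more warmth late in their day, so the chosen mothers would come disproportionately from the evening. Their place in line isn't heritable. Selection would be weakened, and a poor response might be blamed on a lack of genetic variation. Restricting these trials to two hours daily would allow only four flies a day.

The number to change is the 25 minutes, which reflects practice with groups. Single flies settle in roughly three minutes, and one reading then agrees closely with readings at 10–20. That brings the job down to three or four short sessions.

1. Compare 3, 10 and 20 minutes on about a dozen flies each, since the timing has had little independent testing. Lengthen the trial only if the drift would matter to your ranking.
2. Fix a two-hour mid-afternoon window, and equilibrate the runway for ten minutes beforehand.
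3. Leave each female alone for three minutes, then read the temperature once where she sits, without tracking.
4. Retrieve her and recheck the gradient within one to two minutes, scoring 24–30 females per session.
5. Repeat the timing check if later generations become sluggish.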